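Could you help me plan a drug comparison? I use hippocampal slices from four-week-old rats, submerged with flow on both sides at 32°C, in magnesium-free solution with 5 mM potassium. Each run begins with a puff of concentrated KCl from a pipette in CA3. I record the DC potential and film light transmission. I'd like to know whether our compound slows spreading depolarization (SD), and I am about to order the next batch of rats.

Go ahead with the rats. Submerged rat slices are a poor source of SD when you wait for it to arise spontaneously in this solution. Your KCl puff triggers it directly, so that concern does not apply, and a standard comparison will do.

1. Find a puff that reliably launches a wave in untreated slices, then hold its pressure, duration and position constant.
2. Randomize slices from each rat to compound or vehicle, matching the time spent in magnesium-free solution before the puff.
3. Confirm each SD by a large negative DC shift together with a travelling optical front.
4. Working blind to treatment, calculate speed as the distance along the cell layer divided by the front's travel time. Measure away from the pipette, along the same stretch in every slice.
5. Report failures to propagate separately, since they have no measurable speed.
6. Compare first-wave speeds using a mixed model with treatment as a fixed effect and rat as a random effect.

Size your order from the variability of your control speeds and the smallest slowing that would matter.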